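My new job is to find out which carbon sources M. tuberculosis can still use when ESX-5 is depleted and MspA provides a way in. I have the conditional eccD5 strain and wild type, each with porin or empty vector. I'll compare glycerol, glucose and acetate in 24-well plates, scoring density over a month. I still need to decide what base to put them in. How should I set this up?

I want to read poor growth as failure to use a nutrient, but the opening I provide isn't reserved for that nutrient. Background ingredients can come through too, and a cell with another defect may be unable to deal with them. Inhibition and starvation would look the same in a density reading.

If I reach for 7H9, its trace metals become that background. On glycerol they delay the conditional porin strain, probably because imperfect ESX-5 activity leaves it unable to detoxify what MspA admits. I can only suspect the same on glucose and acetate, but I could end up listing usable substrates as unusable. Wild type with MspA wouldn't alert me, since it tolerates standard medium.

My first instinct would be to omit copper, but the zinc in 7H9 is also inhibitory by itself. I'll prepare the base from single ingredients with neither, using 0.01% tyloxapol and no albumin or Tween. Iron is tolerated on glycerol, so 40 mg/L ferric ammonium citrate is my first addition if growth is weak. Wells with 0.5% glycerol and with no added carbon source will anchor the comparison. For each substrate, I'll test copper and zinc sulfate hydrates separately at 1 mg/L, including unrepressed cells because they can be sensitive too. I'll score carbon use only in wells that received neither metal.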